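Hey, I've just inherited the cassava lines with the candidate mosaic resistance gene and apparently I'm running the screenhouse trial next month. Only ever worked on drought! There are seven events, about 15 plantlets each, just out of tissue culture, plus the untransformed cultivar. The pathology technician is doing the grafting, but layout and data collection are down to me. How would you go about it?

I'd check the date first, because plantlets usually need eight to twelve weeks to harden and reach graftable, roughly pencil-thick stems. Start them under shade and humidity covers, and ask the technician to judge readiness. Keep a few of each event in culture as backup.

Aim for ten inoculated and three mock-grafted plants per event, leaving two spares. Use five blocks, each with two inoculated plants per genotype in random positions, and scatter the mocks among them. Block by plant size, and graft each block on one day from the same virus source. Include extra untransformed plants, ideally also from tissue culture, and a resistant check such as TME 3. Exclude whiteflies and mites, and confirm that your containment approval covers the virus.

Score new growth blind, weekly for twelve weeks, on the standard 1 to 5 cassava mosaic scale. Also record mosaic and leaf distortion separately, with photographs, since a combined score can hide improvement in just one. Note first symptoms, height and graft take, because a failed graft looks like resistance.

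Sample the youngest expanded leaf at four and eight weeks for viral qPCR and transgene expression. Compare each event with the untransformed control for severity over time and viral load, allowing for block. Finally, cut back promising plants and score the regrowth to see whether resistance holds.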